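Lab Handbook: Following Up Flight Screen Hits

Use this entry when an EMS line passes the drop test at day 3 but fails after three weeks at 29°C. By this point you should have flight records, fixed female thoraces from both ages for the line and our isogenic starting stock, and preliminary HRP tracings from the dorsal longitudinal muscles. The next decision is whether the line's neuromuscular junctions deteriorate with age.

1. Keep lines with long or unchanged arbors, because HRP-labeled membrane often persists or grows while synapses decay.
2. Co-stain HRP, Synapsin and dPak, because marker retention reveals decline more consistently than length.
3. Pick boutons in matched volumes using only HRP, so depleted boutons count.
4. Record 100 × positive boutons / all boutons per marker, fixing thresholds from young controls for comparability.
5. Flag declines exceeding the starting stock's, since controls also age.
6. Check flight and repeat with fresh flies, since marker loss doesn't prove dysfunction and supporting evidence is limited.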